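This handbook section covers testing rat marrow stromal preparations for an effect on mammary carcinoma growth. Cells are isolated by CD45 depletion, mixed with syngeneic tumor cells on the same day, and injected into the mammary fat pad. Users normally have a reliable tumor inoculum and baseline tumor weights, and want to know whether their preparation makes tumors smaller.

1. Build the experiment around one stromal cell per ten tumor cells. In mouse melanoma, inhibition can be distinct at that ratio, faint at equal numbers, and lost at two to one, so a generous dose can make active cells look inert.

2. Hold the tumor inoculum constant and compare ratios of 0, 0.03, 0.1, 1, and 2. The mouse evidence is limited and laboratories disagree, so you must establish the curve in rats yourself.

3. Start with about twelve animals per group and weigh tumors on one preset day, within humane limits. Adjust numbers using your baseline weights, because variability differs between models.

4. Include CD45-positive cells at 0.1, because this separates stromal activity from the effect of extra cells.

5. After a negative result at 1 or above, try 0.1 first. Adding stroma or removing tumor cells takes you further from the likely working range.

6. Repeat the best ratio independently, since the best of several groups can win by chance.

7. Record doses with every conclusion, because it may not extend to other doses, cultured cells, or established tumors.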